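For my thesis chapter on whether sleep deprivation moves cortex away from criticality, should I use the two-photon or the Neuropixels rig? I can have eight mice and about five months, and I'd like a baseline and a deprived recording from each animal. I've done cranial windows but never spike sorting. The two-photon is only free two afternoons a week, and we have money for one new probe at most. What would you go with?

I'd use the two-photon. You can already do windows, and sixteen recordings fit into roughly forty afternoons, whereas one broken probe could sink the chapter.

Use GCaMP8m at 30 Hz, allowing six weeks for surgery, expression and habituation. Deprive for six hours from lights-on with novel objects, then image for 30 minutes. Record the same cells at the same clock time for baseline, counterbalanced a week apart. Track pupil and movement, ideally with EEG, because dozing could masquerade as your effect. Pilot two mice through the analysis first. Aim for a few hundred cells and check that branching estimates level off as you include more, since summing a small, fixed population into slow frames can bias them low.

Calcium imaging supports a relative shift better than an absolute distance from criticality. Choose Neuropixels, with a recoverable implant, if you need millisecond avalanches or continuous recording through recovery sleep and someone can teach you implantation and sorting.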